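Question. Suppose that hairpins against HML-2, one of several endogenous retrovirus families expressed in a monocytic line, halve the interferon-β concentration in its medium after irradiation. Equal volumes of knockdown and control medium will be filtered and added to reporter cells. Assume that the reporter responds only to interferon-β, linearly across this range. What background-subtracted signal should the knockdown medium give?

Model answer. Saturation would be the common concern, but the response is stated to be linear. A subtler issue is that one contributor among several has been targeted, and linked contributors may decline with it. HML-2 knockdown can lower distant retroviral families, possibly through interferon or NF-κB feedback. Anyone assigning the lost interferon to HML-2 RNA would therefore need to measure those families, or risk overstating its share.

That mistake arises only when an effect is divided among its sources. Here the interferon concentration is given, and the reporter responds identically whichever RNA prompted its release. Other families may well have fallen, but measuring them could not change the prediction. Simple proportion applies, so expect half the control signal.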